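Dear student,

When does finding a molecule fail to prove that you started with it? Consider linking two amino esters into a sulfamide. Prolonged heating with base can leave a mixture of stereoisomers although each ingredient was a single form, probably because protons come off and return on the other face.

Or consider libraries that capture the starts of RNA molecules. They can contain convincing tags derived from the experimenter's own primer, perhaps because the enzyme copies it and then changes templates. Both times, the working conditions reach something they weren't meant to touch. Keep that in mind for your screen.

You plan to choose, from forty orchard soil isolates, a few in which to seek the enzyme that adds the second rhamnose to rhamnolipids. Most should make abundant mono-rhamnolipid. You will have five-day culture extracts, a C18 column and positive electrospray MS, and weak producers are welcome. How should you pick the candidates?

You also depend on a forceful step doing just one thing, in your case charging molecules, and side reactions there would pass for biology. The spray takes the place of the base or enzyme, and the plentiful mono-rhamnolipid is the susceptible ingredient. You could spend months seeking an enzyme to explain an ion.

The analogy can't tell you which reaction occurs, but electrospray apparently can add rhamnose, probably from sugar released in the source. So don't select on di-rhamnolipid masses or network nodes alone, or assume the heavier ion is the parent. Overlay traces 146.0579 Da apart, and choose isolates whose di-rhamnolipid has its own earlier peak, matching a standard. Mark faint, exactly coeluting signals as suspected artifacts, and check whether pure mono-rhamnolipid at a comparable concentration reproduces them. Record those isolates as "not detected", since they might make di-rhamnolipids under other conditions.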